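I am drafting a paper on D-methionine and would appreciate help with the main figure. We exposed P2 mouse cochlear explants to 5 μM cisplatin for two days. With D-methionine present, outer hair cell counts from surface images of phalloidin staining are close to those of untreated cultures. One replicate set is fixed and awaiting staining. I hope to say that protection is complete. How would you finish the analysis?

Use the remaining set to test whether the cells are whole. After cisplatin, some normal-looking bundles have no cell beneath them. This decapitation may affect roughly one cell in fifteen, so incomplete rescue could look complete from above.

1. Combine phalloidin with myosin VIIa immunolabeling in all arms, including the untreated one.
2. Acquire full-depth stacks along 220 μm, one fifth of the way in from the apex and from the base. Treat these as separate readouts.
3. Most importantly, verify slice by slice that each bundle continues into its own myosin-positive body. Neither a cuticular plate nor overlap in a projection proves that.
4. Record bodiless bundles and bundleless bodies separately, leaving both out of the intact count.
5. Plot 100 × mean intact count in each arm / mean intact count in untreated cultures.

My rough frequency is too poorly established to serve as a correction, and your own tally will show whether D-methionine changes it. Present the earlier data as bundle retention, noting that it may modestly exceed survival. Even intact cells demonstrate only structural preservation at fixation.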